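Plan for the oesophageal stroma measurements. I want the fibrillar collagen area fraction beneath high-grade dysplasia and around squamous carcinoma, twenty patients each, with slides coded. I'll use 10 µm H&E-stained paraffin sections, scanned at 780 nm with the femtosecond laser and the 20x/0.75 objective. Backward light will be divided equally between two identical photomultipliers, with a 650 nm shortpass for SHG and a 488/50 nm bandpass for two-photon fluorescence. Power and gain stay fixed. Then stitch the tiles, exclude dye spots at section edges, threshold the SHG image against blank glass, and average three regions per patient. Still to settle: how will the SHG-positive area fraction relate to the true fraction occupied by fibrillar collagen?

Consider which wavelengths reach your SHG detector. Excitation at 780 nm gives a narrow SHG line at 390 nm, but a 650 nm shortpass also transmits most visible fluorescence. Eosin is readily two-photon excited here and emits around 550 nm, well inside that window. An equal beam split provides no spectral separation.

For this leak to be harmless, noncollagenous tissue would have to stay below your threshold. Yet eosin stains cytoplasm, smooth muscle and red cells as well as collagen, and its fluorescence is likely to rival or exceed the weak backward SHG from a thin section. Blank glass carries no eosin, so nearly all stained tissue will pass. Excluding edge spots won't help, and subtracting the 488/50 channel is unreliable because its 463–513 nm window misses most eosin emission.

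Your SHG-positive fraction will therefore substantially overestimate fibrillar collagen, probably approaching the eosin-stained tissue fraction. The bias need not be equal between groups, since muscularis mucosae beneath dysplasia and cellular stroma around carcinoma will both count as collagen. A real difference could be hidden or even reversed.

Before scanning the cohort, add a narrow bandpass, such as 390/20 nm, to the SHG arm and keep the shortpass for laser blocking. Set the threshold on collagen-free stained tissue, such as epithelium. Then confirm that the fibre signal disappears when you tune to about 840 nm, which moves SHG outside the filter. With those changes, your H&E sections should give a useful comparative measure of fibrillar collagen.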